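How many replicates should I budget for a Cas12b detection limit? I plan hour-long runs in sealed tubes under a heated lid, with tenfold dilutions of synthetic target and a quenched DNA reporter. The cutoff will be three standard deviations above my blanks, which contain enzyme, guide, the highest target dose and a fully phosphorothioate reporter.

Most people would ask about evaporation, but your seals and heated lid cover that. What matters more is that your blank relies on blocking an ongoing process. Blocks are often partial, and a strong stimulus exposes what gets through. In the retina, standard receptor blockers can leave responses to darkness, probably because one receptor type partly escapes them.

If your backbone lets some cutting through, the cutoff will rise and weak positives will be missed. Replication cannot remove that bias.

LbCas12a can cleave fully phosphorothioate or 2′-O-methyl reporters, whereas locked nucleic acid (LNA) protects completely if used at every position. Laboratories disagree, and Cas12b needs its own test. Follow phosphorothioate, full LNA and DNA reporters for 90 minutes, with no target and with your highest dose. Keep a modified blank only if its two traces agree while the DNA traces separate. Otherwise use no-target DNA blanks. Then set replicate numbers from the validated blank's scatter.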